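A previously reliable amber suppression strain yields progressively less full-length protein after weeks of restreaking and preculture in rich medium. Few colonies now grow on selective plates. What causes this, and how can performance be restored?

The likeliest cause is plasmid loss. Rich medium without selection lets cells that shed the synthetase/tRNA or target plasmid outgrow the rest, which explains both the falling yield and the scarcity of colonies. Go back to the earliest glycerol stock and streak on medium selecting for every plasmid, or transform the parent strain afresh with verified DNA. Either takes under a week and is safer than rescuing the survivors.

To confirm the cause, plate about 200 cells each on rich medium, each single selection and the full selection, with an early stock alongside.

- If the current culture grows on rich medium but fails on one selection, it has lost that plasmid.
- If colonies grow under full selection but still express poorly, suspect a mutated or rearranged plasmid. Suppression is burdensome and repeated tRNA cassettes can recombine, so sequence the whole plasmid and retransform with a good preparation.
- If the early stock also fails on selection, remake the plates and check the dropout mix or antibiotic.

Before scaling up, test three or four fresh colonies with and without the unnatural amino acid, usually at 1 mM, beside a construct with no amber codon. You want full-length protein that depends on the amino acid. If only the control expresses, make fresh amino acid stock and check the suppression plasmid. If the control is poor too, look at the target vector and induction.

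Freeze the best clone immediately in 15 to 25% glycerol, and start each experiment from a plate less than two weeks old, streaked from that stock. Keep selection on in every preculture. For yeast with auxotrophic markers, that means dropout medium, as YPD selects for nothing. For E. coli, include all antibiotics and use carbenicillin in place of ampicillin. Keep inducible components off until needed, and if expression requires rich medium, switch to it only for the last few generations.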